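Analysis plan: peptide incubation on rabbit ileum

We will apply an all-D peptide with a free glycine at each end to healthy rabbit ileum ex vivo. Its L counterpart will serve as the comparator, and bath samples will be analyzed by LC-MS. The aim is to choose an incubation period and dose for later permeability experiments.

The usual analysis looks for the D counterpart of the main L fragment, but that can overlook breakdown at the other end. On ischemia-injured pig jejunum ex vivo, all-D larazotide loses terminal glycines, gives a different leading fragment and has only about double the L form's lifetime. Findings are mixed across laboratories, and their relevance to our peptide and tissue is unknown.

We will therefore measure both parents and their N-trimmed, C-trimmed and doubly trimmed products at 0, 30, 60, 120 and 240 minutes. Matched tissues and tissue-free chambers will receive equal concentrations. Where decay is approximately exponential, half-life will be 0.693 divided by the magnitude of the slope of ln(concentration) against time. That value will guide incubation length.

Will this guarantee a useful exposure? No. It shows how long the parent remains, but cannot show which concentration works or whether fragments interfere.

If loss is slight, we will treat the peptide as stable for that period. If trimmed products accumulate as the parent declines, we will time the experiments around its half-life and compare a range of doses.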